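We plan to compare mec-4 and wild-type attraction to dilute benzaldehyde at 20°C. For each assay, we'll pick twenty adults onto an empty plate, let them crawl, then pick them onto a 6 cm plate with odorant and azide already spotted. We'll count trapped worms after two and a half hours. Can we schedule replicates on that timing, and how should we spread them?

Carried-over food is the usual concern, but your empty plate lets the worms shed it.

Putting a mutant on the normal clock can disguise a late response as a missing one, much as a slowly bonding enzyme inhibitor seems reversible when tested early. That requires a lag, though. With mec-4, washing supplies one by clumping the worms for about 15 minutes, probably costing them the freshest odor unless they disperse before it is added. Your worms are picked and never washed, so that trigger is absent.

Keep your timing, with no added pause. Twenty worms give a very noisy index, so run many plates over several days, with both strains side by side each day. Calculate (odor − control)/(odor + control) per plate, and record the fraction trapped.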